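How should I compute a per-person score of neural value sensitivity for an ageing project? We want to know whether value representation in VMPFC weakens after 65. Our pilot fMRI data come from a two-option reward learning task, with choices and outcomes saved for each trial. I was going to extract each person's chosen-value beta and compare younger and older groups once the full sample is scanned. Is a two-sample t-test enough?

The test is fine, but that beta may not mean what you need it to. People feel surer when they choose higher-valued options, and VMPFC activity also follows confidence. An age difference in confidence signalling could therefore look like weakened value representation. Your pilot cannot settle this, and matching groups on accuracy will not help, because equally accurate people can differ in certainty.

Change the task before the main sample. On each trial, ahead of feedback, collect a 50–100% judgement that the choice was the better one. Convert these judgements and the fitted chosen values to z-scores within each person's runs, putting the betas on a common scale. Let both modulate the same cue regressor in a single GLM, and switch off serial orthogonalisation, which would hand their shared variance to whichever came first.

Extract both betas from an independent VMPFC mask, test each against zero and compare them with a paired t-test. Then compare ages on each. Check the predictors' correlation in both groups too, since heavy overlap will make individual scores noisy.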